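Lock an uncertain part of a model, and the adjustable parts must compensate. In muscle MRI, analysts often fix how fast unobstructed water diffuses. Set that too high, and the water seems more confined than it is, so the fit returns fibres that are too thin yet believable.

Memory researchers lock a count instead. Remembered dots drift toward certain regions of a picture, and fitting a preset number of attracting points can merge and misplace those regions. Neither output announces its error.

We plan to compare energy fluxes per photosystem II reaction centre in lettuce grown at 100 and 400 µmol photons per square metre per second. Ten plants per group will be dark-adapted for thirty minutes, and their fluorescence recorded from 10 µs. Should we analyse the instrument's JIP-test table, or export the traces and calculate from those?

The table locks excitation sharing between photosystems at zero. Sharing slows the early rise, so fluxes would shrink to accommodate it, as the fibre diameters do, most in the better-connected group. In orchids, growth light probably changes connectivity enough to create or reverse differences. For lettuce this is a suspicion, and only the traces let us check it, so export them.

1. Read F50, F100 and F300 at those times in microseconds, FJ at 2 ms, and the maximum Fm.
2. Find VJ = (FJ−F50)/(Fm−F50), W = (F100−F50)/(FJ−F50) and WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5).
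3. Calculate each trace's curvature, C = (WE−W)/[VJ×W×(1−WE)], inspecting negative or extreme values.
4. Multiply its four fluxes per centre by 1 + C.
5. Test and report both versions. Similar C across groups should leave the comparison intact. If a difference vanishes or reverses, state that it depends on the connectivity model.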